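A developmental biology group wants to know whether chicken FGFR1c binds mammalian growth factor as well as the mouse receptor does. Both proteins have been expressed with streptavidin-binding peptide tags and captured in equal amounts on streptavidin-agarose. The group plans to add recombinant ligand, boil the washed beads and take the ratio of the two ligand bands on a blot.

Boiling releases receptor-bound ligand, S, together with resin-bound ligand, B. The measured ratio is therefore (S_chicken + B) / (S_mouse + B), which approaches one as B grows. Subtracting a dominant B leaves mostly noise, so B must be small from the outset.

FGF1 can make B large by binding streptavidin-agarose directly. Hence start with FGF2, more basic though it is, using 5 µg per sample and washing with 0.3% Nonidet P-40 buffer, then PBS. Low background is not well established across resins, so measure B on identically treated empty beads, confirm it is small, and subtract it from both bands.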